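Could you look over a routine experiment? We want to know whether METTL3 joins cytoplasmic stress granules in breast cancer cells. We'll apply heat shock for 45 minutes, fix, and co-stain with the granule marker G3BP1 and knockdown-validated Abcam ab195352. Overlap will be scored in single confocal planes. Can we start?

You will be searching for a protein among new neighbours, and close packing can bury whatever feature an assay recognises. Aggregated proteins can partly fail a detergent test for lipid anchors, for example, probably because the anchors lie inside the clumps. If the site on cytoplasmic METTL3 is similarly inaccessible, you would call the granules empty whatever they contained.

Although the reason is unsettled, ab195352 largely misses cytoplasmic METTL3 in immunofluorescence while detecting it on westerns. Knockdown validation cannot expose that gap. Switch to Proteintech 15073-1-AP, and confirm its cytoplasmic sensitivity against blots of clean fractions. Granules might hide its sites too, so express tagged METTL3 in depleted cells and check that tag and antibody staining agree after heat shock before scoring overlap.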